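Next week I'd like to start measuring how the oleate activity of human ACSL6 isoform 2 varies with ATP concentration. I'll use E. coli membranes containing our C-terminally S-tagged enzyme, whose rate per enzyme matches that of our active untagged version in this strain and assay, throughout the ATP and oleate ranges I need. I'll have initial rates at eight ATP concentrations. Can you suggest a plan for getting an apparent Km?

You can begin with the construct in hand. A C-terminal S-tag can leave this isoform roughly tenfold less active in E. coli membranes than an N-terminal hexahistidine tag does, which is why N-terminal tagging is the usual starting advice. Results differ between labs, however, and the deciding check is a comparison with active untagged enzyme in your own system. Yours matches across the conditions you need, so recloning would gain you nothing.

Hold oleate and CoA at fixed, saturating concentrations, and keep magnesium in excess over ATP. Spread the eight ATP concentrations below and above the expected Km, and sample while product formation is linear. Keep Triton X-100 under 0.1 mM. At each concentration, subtract the empty-vector rate and divide by the amount of ACSL protein.

Run the series on three independent membrane preparations. Fit each to v = Vmax[ATP]/(Km + [ATP]) by nonlinear regression and inspect the residuals. Report the mean apparent Km and its spread, mention the agreement with untagged enzyme, and carry on with the S-tagged protein.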